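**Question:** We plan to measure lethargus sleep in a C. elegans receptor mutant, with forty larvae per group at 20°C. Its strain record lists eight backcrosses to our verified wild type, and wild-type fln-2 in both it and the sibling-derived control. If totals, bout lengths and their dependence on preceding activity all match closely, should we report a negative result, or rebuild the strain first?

**Best answer:** A negative from a single strain can mislead when that strain has quirks unrelated to the experiment. HepG2 liver cancer cells, for instance, barely express the enzyme NSD1, so an uneventful knockdown can be mistaken for redundancy. In worm sleep, the stock-center ceh-17(np1) strain carries fln-2(ot611), and this or another variant conceals a deficit until outcrossing.

Such concealment depends on an unexamined background that differs from the control's. Yours has been replaced through eight backcrosses, your control comes from siblings, and fln-2 is verified in both. Those are the conditions in which a negative result is informative.

Report it without rebuilding. Give the differences with confidence intervals, and say that losing the receptor had no detectable effect on these measures of lethargus sleep.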